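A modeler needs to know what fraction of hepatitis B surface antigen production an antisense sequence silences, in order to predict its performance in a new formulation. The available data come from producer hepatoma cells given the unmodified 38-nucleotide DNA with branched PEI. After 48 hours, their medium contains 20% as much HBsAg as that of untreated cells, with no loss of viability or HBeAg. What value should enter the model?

Let U be untreated secretion and k the fraction silenced through sequence recognition. Writing T = U(1 − k) for the treated signal gives k = 0.8, but omits a factor. Branched PEI carrying DNA this short can itself lower HBsAg, leaving a fraction f, even with normal viability and HBeAg. If the effects multiply,

T = Uf(1 − k).

One measurement cannot determine two unknowns. A non-targeting complex of identical length, strandedness, backbone, dose and PEI-to-DNA mass ratio has k = 0, so its signal is C = Uf. Division gives

k = 1 − T/C.

Free PEI, naked oligo and plasmid complexes all have f near 1, so they cannot supply C.

If f were 0.5, k would be 0.6. An inert formulation with equal delivery would then leave 40% of HBsAg, twice the naive prediction.

An f near one half is plausible but thinly documented, so measure C at every dose and report T/U and C/U too. Before using k, confirm transcript loss and test a second carrier, checking uptake with fluorescent DNA.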